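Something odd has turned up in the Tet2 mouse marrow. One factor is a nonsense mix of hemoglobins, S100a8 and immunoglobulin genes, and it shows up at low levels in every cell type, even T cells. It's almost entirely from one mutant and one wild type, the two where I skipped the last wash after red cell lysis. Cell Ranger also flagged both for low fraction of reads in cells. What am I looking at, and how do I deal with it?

This is almost certainly ambient RNA. Lysed red cells release hemoglobin transcripts, fragile neutrophils contribute S100a8, and plasma cells contribute immunoglobulin. Without the last wash, that soup went into every droplet, which also explains the Cell Ranger warning. Doublets would affect a subset of cells rather than nearly all of them.

The samples are probably salvageable, and I'd proceed like this:

1. Confirm it in the raw, unfiltered matrices. Sum the counts from clearly empty droplets, usually those below about 100 UMIs, though check the barcode rank plot because heavy soup raises that plateau. Their top genes should match your factor.
2. Run SoupX on each library separately, including the clean ones, supplying rough clusters. If the automatic estimate looks too low, estimate contamination from hemoglobin genes in T cells. A few percent is ordinary, and your two may be well above 10%.
3. If contamination persists, try CellBender on the raw matrices instead. It is also the better choice when cells and empty droplets are hard to separate, but it really needs a GPU.
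4. Redo QC, doublet removal and factorization. Hemoglobin and S100a8 should largely disappear from T cells while staying strong in erythroid cells and neutrophils, respectively. Keep the gene count cutoff gentle so you don't lose real neutrophils.
5. Compare genotypes using pseudobulk counts per mouse and cell type, with wash status as a covariate. Luckily, you have one affected mouse in each group. If a residual soup factor remains, leave it out of downstream analysis.

Take particular care with S100a8 and S100a9. Tet2 loss can cause real myeloid expansion and inflammation, so the mutant's soup may be richer in these transcripts and mimic inflammation in every lineage. Keep the genes in, but check that any such result holds in the properly washed mice alone.

Next time, restore the wash, using cold PBS with 0.04% BSA at about 300 g for five minutes, and load promptly.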